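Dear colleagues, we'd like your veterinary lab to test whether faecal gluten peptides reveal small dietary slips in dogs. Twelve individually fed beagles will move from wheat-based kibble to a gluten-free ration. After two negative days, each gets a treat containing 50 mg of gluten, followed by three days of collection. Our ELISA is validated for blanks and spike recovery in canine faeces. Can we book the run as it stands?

Interference from dog faeces would be most reviewers' first question, and your validation covers it. Our concern is that a heavy exposure is declared over at its first disappearance, just before a light one is tested. If elimination is episodic, a short silence says little about what remains inside, and the next episode will be mistaken for a response. Leftover kibble gluten could then be counted for the treat, and you might recommend a test that actually misses most small slips.

In people, gram amounts of gluten can yield positive stools again after several negative days, a week or more after ingestion, possibly owing to retention or uneven mixing. The concentrations overlap those from a new 50 mg dose, so a cut-off rarely separates them. Dogs have their own transit times, and we can only suspect that they behave similarly.

Before booking, please add a group that leaves the same kibble, meets the same two-day rule and is sampled on the same schedule, but receives a gluten-free treat. Positives in those dogs would point to carryover. We would also keep all the animals on the new ration for two weeks before any treat, an untested margin borrowed from human work. Send every stool whole, so that we can mix it and assay two portions. If the controls still turn positive, we will report positives after the gluten treat as indeterminate, even where negatives came between.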